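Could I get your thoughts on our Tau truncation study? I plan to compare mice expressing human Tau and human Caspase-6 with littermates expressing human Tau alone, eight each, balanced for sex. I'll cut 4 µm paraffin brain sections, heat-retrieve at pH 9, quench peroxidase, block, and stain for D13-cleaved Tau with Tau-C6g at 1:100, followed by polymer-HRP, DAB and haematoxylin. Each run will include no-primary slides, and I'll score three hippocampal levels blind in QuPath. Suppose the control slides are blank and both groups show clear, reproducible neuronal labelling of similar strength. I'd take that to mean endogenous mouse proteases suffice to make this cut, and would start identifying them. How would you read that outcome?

I start with a Tau molecule in one of these neurons and ask how it could end up under a brown deposit. It might be cut at D13 during life, since mice have their own caspases, including Caspase-6. It might be cut between death and fixation, although prompt fixation would make that a small concern. Heating can also break proteins beside aspartate, but that reaction is favoured by acid, so retrieval at pH 9 seems an unlikely source.

Alternatively, the molecule might never be cut at all. After fixation and retrieval, it lies unfolded among many other copies of human Tau, bathed in antibody at 1:100. A cleavage-specific antibody prefers the newly exposed end, but the neighbouring residues are also present in intact Tau. Even weak recognition of that abundant precursor, amplified by polymer-HRP, could give clear neuronal labelling. Both groups express human Tau, so this would produce just the reproducible, similar staining you describe. Binding to an unrelated neuronal protein could do the same.

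Blank no-primary slides argue against endogenous peroxidase and detection reagents binding mouse immunoglobulin, but they say nothing about what Tau-C6g binds. I also notice that adding Caspase-6 has failed to increase the signal. The enzyme might remain inactive, or the DAB might be saturated, but either way the experiment contains no evidence that staining follows cleavage.

I would read the outcome as labelling of unconfirmed identity and make two checks before searching for proteases. First, stain Tau-free cell pellets alongside pellets expressing either uncleavable D13A Tau or the pre-truncated form, all processed like the brains. Second, look for the D13 cleavage product in rapidly frozen Tau-only hippocampus by immunoprecipitation and targeted mass spectrometry. Endogenous cleavage remains plausible, but I am quite sure the staining alone cannot separate it from cross-reactivity.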